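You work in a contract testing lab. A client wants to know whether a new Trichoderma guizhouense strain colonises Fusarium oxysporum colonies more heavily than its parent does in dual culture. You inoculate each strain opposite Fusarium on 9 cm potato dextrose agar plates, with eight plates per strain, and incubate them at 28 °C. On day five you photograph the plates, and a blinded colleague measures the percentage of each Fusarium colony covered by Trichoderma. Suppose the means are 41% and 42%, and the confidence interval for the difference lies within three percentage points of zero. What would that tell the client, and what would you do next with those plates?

Your interval is narrow enough to be informative, so this would be more than a failure to find a difference. Eight separate plates per strain provide real replication, and blinding deals with the scorer's expectations. Coverage near 40% also leaves ample room for a better strain to pull ahead, so saturation is not hiding anything.

Potato dextrose agar is rich and could mute behaviour that depends on starvation, but both strains share it, and your client asked about dual culture. The Fusarium colony serves as both opponent and denominator, so unequal colony sizes could distort the percentages. Your photographs already record those sizes, and that needs no further experiment. Day five is a single snapshot, which simply limits the claim to that day.

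The photograph itself matters more. It records where Trichoderma is visible, which depends on aerial growth and green spores as well as on invasion. A sparse layer and a dense mat can occupy the same outline, and hyphae running within or beneath the Fusarium may not show at all. Two strains could therefore advance equally far while building quite different amounts of mycelium. Since the client asked how heavily the colony is colonised, that gap bears directly on the answer.

The plates still hold that information, though further incubation would change it. Colony counts would mostly reward sporulation. Species-specific DNA measurement also includes spores, but captures buried hyphae, and expressing it per area avoids dividing by Fusarium DNA that the attack may have destroyed.

Tell the client you are confident that visible day-five coverage is equivalent within three percentage points, while the amount of colonisation remains untested. That day, excise and freeze each whole Fusarium colony with its underlying agar, using the same boundary rule throughout. Then compare Trichoderma DNA per unit colony area by species-specific, single-copy qPCR before reporting whether either strain colonises more heavily.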